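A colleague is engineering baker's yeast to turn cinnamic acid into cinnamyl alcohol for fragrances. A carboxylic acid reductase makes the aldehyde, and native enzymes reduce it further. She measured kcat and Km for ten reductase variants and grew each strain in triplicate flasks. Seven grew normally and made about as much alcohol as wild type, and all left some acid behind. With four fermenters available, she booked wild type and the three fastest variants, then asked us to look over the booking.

Picking the fastest enzymes assumes that leftover acid means too little activity, but it can also mean too much. Aldehyde made faster than it is cleared can injure cells or be oxidized back to acid, wasting ATP and NADPH. Flasks carry less flux and may hide this, so a much slower variant that looks ordinary there could win in a fermenter.

She should keep all seven variants whose titers match wild type within replicate scatter, regardless of residual acid. For each, she should calculate v = kcat × S/(Km + S) relative to wild type across plausible substrate concentrations S, and compare kcat/Km because intracellular S is uncertain. The essential change is to give one vessel to the slowest of the seven. The others go to wild type, the best flask producer, and a variant filling the widest activity gap.

She should then follow alcohol, acid, biomass and, if possible, aldehyde. Better growth and conversion at lower activity would suggest overload. Evidence for slow winners is thin, so whichever strain leads needs replication and a fed-batch test.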